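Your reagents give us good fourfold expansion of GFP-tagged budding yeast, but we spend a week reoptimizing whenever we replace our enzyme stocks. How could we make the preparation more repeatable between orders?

Dose each new lot by its activity on your own cells, and buy enough to change lots rarely. The wall enzyme is the likeliest variable, since both its glucanase activity and its contaminating protease differ between batches.

Before the old stock runs out, compare it with the new one at half, equal and double your usual concentration, using one batch of fixed log-phase cells. Every ten minutes, dilute a sample and score wall loss by phase contrast. For a numerical check, follow the fall in OD600 of unfixed cells diluted into water. Choose the dose matching the old time course, then confirm with one gel per lot, measuring cell expansion and GFP brightness. That should take about two days.

Freeze single-use aliquots, mixing Zymolyase well as you dispense because it settles. Keep cell number, growth phase and fixation time constant, since each changes the dose needed.

Replace proteinase K at a different time, and match it by activity in a casein assay, since even fresh stock can fall below its labeled units. Small cells with residual walls point to the wall enzyme, whereas dim, fully expanded cells suggest excess proteolysis. Small cells without walls suggest too little. If your proteinase K dose is minimal, the wall enzyme's protease may supply part of the homogenization, so check whether a cleaner lot needs more proteinase K. If lots still vary too much, try a recombinant glucanase, which needs one fresh optimization of both digestions but should be more consistent afterward.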